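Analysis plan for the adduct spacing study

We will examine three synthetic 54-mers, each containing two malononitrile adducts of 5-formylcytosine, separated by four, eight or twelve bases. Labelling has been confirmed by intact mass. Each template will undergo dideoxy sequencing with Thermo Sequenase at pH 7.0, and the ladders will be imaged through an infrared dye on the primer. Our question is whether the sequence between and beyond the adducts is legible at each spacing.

Conventional reasoning would treat each adduct as T and supplement dATP, but the added stalling could make a readable spacing appear unreadable. The enzyme incorporates either A or G at these sites and pauses after A. All reactions will therefore contain reduced dATP (37.5 µM) and elevated dGTP (150 µM), alongside 75 µM of each pyrimidine dNTP. Because this ratio has little validation, we will inspect terminator-free controls before scoring legibility qualitatively. Persistent strong pauses will prompt a lower dATP:dGTP ratio, with terminators rescaled to their dNTPs and lanes checked for dATP-shortage stops.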